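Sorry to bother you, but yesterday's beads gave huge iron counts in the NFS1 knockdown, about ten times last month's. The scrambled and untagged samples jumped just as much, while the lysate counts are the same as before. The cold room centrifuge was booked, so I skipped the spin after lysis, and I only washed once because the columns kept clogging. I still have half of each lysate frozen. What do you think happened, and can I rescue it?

This is almost certainly background from insoluble material, and your frozen halves should rescue it. Without the spin, membranes and iron-rich aggregates get trapped in the resin, which explains the clogging, and one wash leaves behind both those and some labeled lysate. The untagged sample jumped too, so the extra iron is independent of your bait, while the unchanged lysate counts suggest the labeling was fine. Yesterday's numbers tell you nothing about NFS1, and I wouldn't try subtracting a background that large.

Thaw the lysates quickly, put them on ice, and spin at 16,000 to 20,000 g for 15 minutes at 4 °C. Any refrigerated microfuge approved for your isotope will do. Take the supernatant, leaving a generous margin above the pellet, and spin again if it is cloudy. Match the protein inputs, bind to fresh resin for one to two hours, and wash five times with at least ten bed volumes of cold buffer. If the columns still run slowly, wash in batch, pelleting the beads at about 500 g for a minute. Move them to a fresh tube for the last wash and, if your tag allows, elute gently and count the eluate, since that leaves most trapped iron behind.

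Before committing everything, try a portion of the untagged lysate, counting the pellet, last wash and beads. A hot pellet and beads back near last month's level, allowing for input, would confirm the explanation. If the last wash is still above blank, keep washing. If only the beads stay high, preclear with plain resin for 30 minutes.

Process all three samples together and save some of each for a bait blot. Freezing can cost you some cluster, so compare the knockdown with scrambled within this run. If scrambled is no longer clearly above untagged despite good bait recovery, you'll need freshly labeled cells. Next time, spin before freezing the spare half.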